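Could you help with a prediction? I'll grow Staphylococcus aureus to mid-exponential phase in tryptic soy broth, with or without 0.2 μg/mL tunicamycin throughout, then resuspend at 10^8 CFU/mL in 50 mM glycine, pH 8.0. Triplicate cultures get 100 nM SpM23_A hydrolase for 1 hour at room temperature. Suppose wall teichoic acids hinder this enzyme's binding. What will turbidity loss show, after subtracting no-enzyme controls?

Let's start with what the cells bring to the assay. At 0.2 μg/mL, tunicamycin inhibits TarO, the first step of wall teichoic acid synthesis, while largely sparing MraY and growth. Because it is present throughout growth, we should have walls substantially depleted of teichoic acids. An hour in glycine buffer without nutrients gives them little chance to rebuild. If those polymers hinder binding, more SpM23_A reaches its substrate and the cells lyse sooner.

Now we should ask whether the peptidoglycan changes too. It can, since losing teichoic acids disturbs septation and tends to reduce cross-linking. To overturn our prediction, those changes would have to make the wall resistant enough to cancel the improved access. But the glycine bridges that the enzyme attacks are still there, and a less cross-linked wall should, if anything, fail after fewer cuts. So this could enlarge the difference and limit how much we attribute to binding, but it is unlikely to reverse it.

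Next we have autolysis, which teichoic acids normally restrain. Treated cells may clear somewhat without enzyme, and we remove most of that contribution by subtracting each culture's own control. It would hide the effect only if those controls lost much of their turbidity, which is unlikely in an hour at room temperature. We could similarly run out of range if the enzyme cleared both suspensions completely, so a few earlier readings are useful, though nothing given suggests that the hindered enzyme will get that far.

We should therefore expect greater control-corrected turbidity loss in the tunicamycin-grown cells, with a faster fall and a lower fraction of the starting optical density remaining at one hour. We can't predict the size of the gap from these facts. The result would fit teichoic acids hindering binding, although turbidity itself measures susceptibility to lysis.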